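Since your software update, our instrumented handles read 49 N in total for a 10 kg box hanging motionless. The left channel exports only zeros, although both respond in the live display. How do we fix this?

The left channel is most likely being dropped from the recording or export. A 10 kg box weighs 98 N, so 49 N is what the right handle alone should carry. Since both respond live, the sensor and cable are probably fine. I can't see your software version or what the update changed, so the setting names may differ.

Back up your configuration and data, then record ten seconds, pulling on each handle in turn. Reopen that recording in the software and look at the left trace.

- If the trace is there, the export is at fault. The update may have renamed or renumbered the channel, leaving your template pointing at an empty input. Build a new template, select both handles, and re-export. Check the file in a text editor too, in case your import script is reading the wrong column.
- If the trace is flat and there is no raw signal, the channel is being displayed but not saved. Enable it for recording, reassign it to the correct input, and restart the software.
- If raw voltage or counts are present but force is zero, the calibration was probably lost. Re-enter the left handle's factors from its calibration sheet or your old configuration.

After the fix, zero both handles unloaded and hang the box again. The export should show about 49 N per side and 98 N in total, assuming the handles are not zeroed with part of the box's weight on them. Hang a known weight from each separately to check scaling and left and right labels.

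If it still fails, reinstall the previous version and send the supplier the test recording, its export, your configuration and both version numbers.

Trials collected since the update are recoverable if their native files contain the left signal. Otherwise, flag them as incomplete rather than doubling the right channel, because people rarely share a moving load equally between their hands.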